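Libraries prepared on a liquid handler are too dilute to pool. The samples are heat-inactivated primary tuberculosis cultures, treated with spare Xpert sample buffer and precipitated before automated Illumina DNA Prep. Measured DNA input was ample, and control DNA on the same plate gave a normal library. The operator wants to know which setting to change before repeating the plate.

Change the lysis reagent. Xpert buffer extracts can fail regardless of measured yield, so adding more input is unlikely to help. Check them by PCR for a roughly 600 bp mycobacterial target, and expect poor or absent amplification.

Re-extract reserved cells with GenoLyse, precipitate with ethanol, and clean with one volume of AMPure XP beads. Do not exclude this kit because alkali denatures DNA, since its purified extracts can tagment and sequence comparably to CTAB preparations. Validation is limited, so repeat the PCR and sequence a few wells before filling another plate.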